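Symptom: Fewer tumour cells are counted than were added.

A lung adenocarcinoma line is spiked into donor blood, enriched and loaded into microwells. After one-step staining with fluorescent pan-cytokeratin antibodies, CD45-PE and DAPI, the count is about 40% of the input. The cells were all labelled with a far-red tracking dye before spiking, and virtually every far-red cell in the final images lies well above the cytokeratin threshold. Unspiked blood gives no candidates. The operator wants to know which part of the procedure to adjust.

Keep the one-step stain and look for physical loss.

Low counts can come from staining when a line makes little cytokeratin. The cells are then present but too faint to score, and the remedy is an unlabelled primary followed by a bright, subclass-specific secondary. In this experiment, that fault would appear as many far-red cells below the cytokeratin threshold. Virtually all of them are well above it, so extra brightness has almost nothing left to reveal.

Work through the handling in order.

1. Verify the input. Mix the suspension just before dispensing, and count several drops of the spiking volume under the microscope. Settling, clumping and serial dilution can all make the real input differ from the nominal one.
2. Count tracked cells after enrichment, and inspect the discarded fractions. A shortfall here points to the separation, aspiration or tube transfers.
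3. Scan the loaded chip in the far-red channel before fixation, and collect the outflow. Cells in the outflow indicate incomplete capture. If trapping uses dielectrophoresis, remember that smaller cells experience a weaker pull.
4. Fix, permeabilise and stain as usual, then rescan the same wells. Newly empty wells indicate cells dislodged during fluid exchanges.
5. For each stage, calculate percentage retention as 100 × cells remaining / cells entering. Adjust the worst stage first, changing one thing at a time. Depending on the stage, try fewer transfers, longer capture or gentler washing.
6. Confirm the improvement with replicate spikes of about 10, 100 and 1,000 cells and an unspiked blank. Score DAPI-positive, cytokeratin-positive, CD45-negative cells, express overall recovery as 100 × detected / spiked, and check that detection is proportional to input.

Some loss will remain in any enrichment procedure. Record the reproducible recovery as the expected value for this line on this device, and continue with the existing antibodies.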